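Can a gentle additive change a verdict? In mild detergent, a protein may unfold well below its published melting temperature, probably because the detergent favours exposed oily surfaces. It then seems to store badly at a temperature assumed to be safe.

Similarly, an organic acid that stimulates bacterial growth can inhibit it in heavily buffered broth, possibly through raised ionic strength, although the buffer alone does no harm. Both verdicts depend on an abundant ingredient that nobody was studying.

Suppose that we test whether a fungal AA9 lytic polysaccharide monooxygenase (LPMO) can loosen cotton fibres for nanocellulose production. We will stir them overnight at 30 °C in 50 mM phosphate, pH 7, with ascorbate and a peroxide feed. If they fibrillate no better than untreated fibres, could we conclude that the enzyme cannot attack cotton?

This plan also holds a bulk ingredient constant, at a level where marginal effects can become decisive.

| Case | Background | Risky verdict |
|---|---|---|
| Protein | Detergent | It ages quickly. |
| Bacteria | Buffer | The acid is inhibitory. |
| Cotton | Phosphate | The enzyme is useless. |

The failure could therefore understate the enzyme. Phosphate slows copper reduction about tenfold in certain LPMOs and cuts short their peroxide-driven turnover. Sluggish reduction loses product only when re-reduction becomes the bottleneck, which tightly packed cotton may encourage.

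Before deciding, compare phosphate with MOPS at equal pH, measuring oxidised product over time. Judge initial rate from early slopes, reduction from the response to 25–800 µM ascorbate, and lifetime from when production stops and whether fresh enzyme revives it.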